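A simulator fitting a free energy curve would naturally set the noise equal to the measured sampling error. From my reading, that leaves no room for imperfections in the model, so the curve turns jagged to chase them. What strikes me is that a well-measured input can be the wrong one to impose, and that the resulting error looks like detail.

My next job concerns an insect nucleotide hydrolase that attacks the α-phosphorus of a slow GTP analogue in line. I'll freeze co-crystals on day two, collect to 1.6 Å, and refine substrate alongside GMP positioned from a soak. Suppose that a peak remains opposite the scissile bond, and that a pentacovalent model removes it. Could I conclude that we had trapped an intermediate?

I too would be locking in something carefully measured that may not describe what I'm fitting. The soaked pose corresponds to the sampling error, and the fifth bond to the jagged detail. If GMP made in the crystal has an oxygen where soaked GMP doesn't, my mixture fails for that reason alone, and the intermediate wins unfairly.

This happens in one dUTPase, whose product can stay in the post-inversion pose with neither metal nor leaving group ordered, although added product relaxes. I don't know that my enzyme behaves so, but I couldn't yet claim an intermediate. Nor can I just free the assumption, as the simulator can, since both chemical models may fit equally well.

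I need a product reference from the same analogue co-crystals, aged to completion. I'll measure the rate constant k, leave drops unfed for about 3/k and longer, and build the phosphate from omit maps once the β- and γ-phosphates have disappeared. Then I'll repeat the mixture refinement with that pose. If a mixture is right, its oxygen should fill the peak, and the leaving group should be weaker than the α-phosphate.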